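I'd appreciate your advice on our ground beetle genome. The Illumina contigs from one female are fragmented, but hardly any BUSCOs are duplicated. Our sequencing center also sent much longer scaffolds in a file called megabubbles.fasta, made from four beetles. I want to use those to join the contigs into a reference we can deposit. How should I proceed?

That file arises when Supernova writes out both haplotypes of each phased region. Scaffolding can transfer this redundancy to your clean contigs, so expect many or most BUSCOs to become falsely duplicated.

Make linked reads from one beetle instead, export as pseudohap2, and keep one pseudo-haplotype. It may still contain extra alleles, so look for duplicated BUSCOs, half-depth regions and length beyond a k-mer estimate from your female. If these indicate haplotigs, run Purge Haplotigs and check again. Only then scaffold, and confirm that duplication stays low.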